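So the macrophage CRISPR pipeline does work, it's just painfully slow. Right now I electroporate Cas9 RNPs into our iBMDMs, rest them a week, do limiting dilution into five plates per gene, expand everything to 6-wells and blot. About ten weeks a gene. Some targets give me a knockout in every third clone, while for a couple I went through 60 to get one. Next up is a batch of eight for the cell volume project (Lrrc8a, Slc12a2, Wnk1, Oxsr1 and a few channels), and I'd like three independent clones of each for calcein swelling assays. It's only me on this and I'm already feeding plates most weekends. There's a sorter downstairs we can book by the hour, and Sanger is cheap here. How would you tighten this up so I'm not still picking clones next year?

Sequence the pools before you clone, and let that decide which genes get plates. Your one-in-60 targets probably had either poor guides or knockouts that couldn't grow. Wnk1 is the likeliest in this batch to have the second problem, since its loss promotes NLRP3 activation and null iBMDMs probably die by pyroptosis.

Test two or three synthetic guides per gene, Sanger the pools on days 3 and 10, and analyze the traces with ICE or TIDE. If frameshifts are low from the start, change the guide or delivery. If they hold above about 70%, clone. If they fall while wild-type or in-frame alleles rise, knockouts are being selected against, and picking more clones is unlikely to pay.

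For the stable pools, sort single live cells into two plates per gene, using a 100 µm nozzle, low pressure and 30 to 50% conditioned medium. With 200 µl per well and PBS around the edge, they shouldn't need weekend feeding. After 10 to 14 days, split 24 colonies into duplicate 96-well plates and lyse one for PCR. Expand and blot only five or six with frameshifts on every allele, then keep three, ideally from two guides. Run two batches of four genes a fortnight apart, and expect about six weeks each.

For Wnk1, borrow iBMDMs lacking NLRP3, ASC or caspase-1, since swelling assays shouldn't need the inflammasome. Check the pool as above and screen 30 to 40 clones, with controls from that same parent.

For anything that drops out, plan on assaying three independently edited pools four to six days after electroporation, with a blot and viability check alongside. Acute WNK463 treatment is a useful cross-check for Wnk1, though it inhibits all WNKs. In your usual line, include propidium iodide, because hypotonic medium can trigger pyroptosis that mimics failed volume recovery. If you need a permanent line for a gene that drops out, make a degron knock-in.

Take non-targeting clones through the same process, because cell size and swelling responses vary between clones. I'd also run calcein on every well-edited pool straight away, with Lrrc8a as the positive control for impaired volume recovery. You may find that some channels aren't worth cloning at all.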